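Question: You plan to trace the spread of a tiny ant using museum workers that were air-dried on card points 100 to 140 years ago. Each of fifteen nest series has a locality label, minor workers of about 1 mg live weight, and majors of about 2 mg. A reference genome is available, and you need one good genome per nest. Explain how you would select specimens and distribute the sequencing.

Model answer: The candidates differ in bulk, and nothing halted their decomposition except gradual water loss. In those circumstances size can cut both ways. A large body holds more DNA at death, but its interior may remain damp long enough for much of that DNA to be broken down.

Majors are the tempting choice, and also the ones likely to have dried last. Using them throughout might produce weak genomes and lead us to write off localities whose minors would have served.

Among old pinned Drosophila, survival of the DNA appears more important than the initial amount. The larger females can account for most weak libraries, whereas 1 mg males can give good genomes. Evidence from different laboratories conflicts, however, and size has not been disentangled from sex. As ant workers are all female, the expectation needs a direct check.

I would take one minor and one major from each of five nests, so that each pair shares its age and handling. I would soak them intact in lysis buffer with proteinase K at 56°C for two hours without shaking, and obtain a few paired 50 bp reads from each library. Insert length, mapped fraction and duplication would decide the caste for the other ten nests. If majors proved poorer, I would use minors, and direct most reserve sequencing to any majors that I had to retain.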